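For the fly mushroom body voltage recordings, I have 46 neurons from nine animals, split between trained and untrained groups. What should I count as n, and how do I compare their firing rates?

Your n is nine flies, because training was applied to the animal and neurons from one fly aren't independent. Report both numbers, as in "46 neurons from nine flies," with the breakdown for each group.

I'd calculate each neuron's firing rate over the same time window, average within each fly, and compare the fly means with Welch's t-test. For odor responses, subtract each neuron's baseline first. Report the difference with its 95% confidence interval, and plot neurons as faint points behind the fly means. Keep different cell types or compartments separate, since learning can move them in opposite directions.

If neuron numbers vary greatly between flies, or you have repeated trials, use a negative binomial mixed model on spike counts. Include training as a fixed effect, fly as a random intercept and log duration as an offset, adding neuron within fly for repeated trials. Its p-values can be optimistic with nine animals, so check it against the simple analysis.

With a split of four and five, you have good power only for differences of roughly two between-fly standard deviations, so a nonsignificant result says little. Use this variability to size the next cohort, favoring more flies over more neurons per fly. Before testing, check that spike signal-to-noise is similar between groups, because missed spikes in dimmer recordings look like lower firing rates.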